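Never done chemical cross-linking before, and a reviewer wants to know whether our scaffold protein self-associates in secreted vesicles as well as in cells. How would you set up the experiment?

I'd treat intact cells and intact vesicles with DSS, then blot for your scaffold. DSS crosses membranes, so it captures contacts before lysis can disturb them.

1. Collect vesicles from serum-free or vesicle-depleted medium, ideally by size exclusion into PBS. Wash the matching cells three times in PBS. Avoid Tris, glycine and carrier protein, which consume the reagent.
2. Let the DSS vial reach room temperature before opening, then make a fresh 25 mM stock in dry DMSO, since it hydrolyses in water.
3. Try 0, 0.1, 0.3, 1 and 2 mM for 30 minutes at room temperature, keeping DMSO equal. Start with about a million cells or 5 to 10 µg of vesicle protein per reaction, and practise on cells first.
4. Quench with 50 mM Tris, pH 7.5, for 15 minutes. Lyse the cells, and add reducing sample buffer directly to the vesicles to avoid losses.
5. Run a gradient gel, or 3 to 8% Tris-acetate for a large scaffold, and transfer wet overnight.

Look for bands near multiples of the monomer mass, and use the lowest dose that shows them clearly. Material stuck in the well suggests too much cross-linker. Include a sample denatured in SDS before cross-linking, which should stay monomeric, and probe a known oligomer as a positive control. Cells and vesicles consume reagent differently, so don't compare their band ratios as absolute amounts of oligomer.

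Also cross-link cells and vesicles carrying a non-associating version of your scaffold, or a monomeric cargo. Even soluble protein can smear in vesicles, possibly from tight packing, so a smear alone doesn't show self-association. Discrete bands that persist when you sonicate the vesicles before cross-linking argue against crowding.

A shifted band could also contain a different partner. To establish self-association, co-express HA- and FLAG-tagged versions at modest levels, cross-link, denature in 1% SDS, dilute tenfold into Triton buffer, then pull down one tag and blot for the other. Finding both in the shifted band, in cells and vesicles, is the evidence the reviewer needs.

If nothing shifts, try shorter DSG, fresh glutaraldehyde (titrate from 0.005%, 15 minutes at 37°C), or 0.5 to 1% formaldehyde for 10 minutes, without boiling the formaldehyde samples. If the signal vanishes, try another antibody, because DSS can mask lysine-containing epitopes.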